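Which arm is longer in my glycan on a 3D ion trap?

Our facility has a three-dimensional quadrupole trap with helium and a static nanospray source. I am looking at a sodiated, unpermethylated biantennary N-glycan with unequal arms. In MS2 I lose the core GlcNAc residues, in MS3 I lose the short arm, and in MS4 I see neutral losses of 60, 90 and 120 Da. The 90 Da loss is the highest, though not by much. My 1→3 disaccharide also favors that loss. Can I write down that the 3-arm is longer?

**Best answer:** You cannot conclude that yet. Your disaccharide was never branched, whereas your MS4 precursor has just lost an arm, and that history matters.

A reducing hexose linked 1→6 ordinarily loses 60, 90 and 120 Da in proportions near 5:3.5:1. Make it by knocking the 3-arm off a 3,6-branch, and the proportions become roughly 4:6:1. A pure glycan with a longer 6-arm can thus give just the narrow lead you describe. To call 1→3, you want the 90 Da peak at least fivefold above each of its two neighbors.

The most useful check is to exchange your MS2 and MS3 cleavages, so that the short arm goes first and the core second. If MS4 now looks like 5:3.5:1, the longer arm is the 6-arm. Consider a mixture when the 90 Da loss falls short of fivefold yet overshoots its route's range, meaning above about 7 against 4 for your current order, or 4.5 against 5 for the reverse.

These numbers come from limited work on a linear trap. Before trusting the cutoffs on your 3D instrument, acquire both orders for an authentic glycan with a longer 6-arm.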